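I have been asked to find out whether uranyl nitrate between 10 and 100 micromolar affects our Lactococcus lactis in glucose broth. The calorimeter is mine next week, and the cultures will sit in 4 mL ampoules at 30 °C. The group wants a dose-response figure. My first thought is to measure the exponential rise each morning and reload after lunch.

Reloading that soon would cost me the part I most need. In the strain where this has been described, uranyl hardly touches early growth, but increasing doses shrink the second heat-flow peak and bring it to a lower cumulative heat. I could draw a flat dose-response line for cultures that are plainly inhibited.

So I'll leave each ampoule in until its signal is almost at baseline. I'll start with vehicle, 10 and 100 micromolar, three of each from one inoculum, and subtract matching cell-free blanks. Then I'll integrate the signal and plot heat flow against accumulated heat, to line the cultures up by biomass formed. I need time plots as well for lag.

I'm looking for later peaks that shift beyond replicate scatter and further than the starting slope would imply. The cause might be a more sensitive phase, or acid making uranyl more available, and these curves won't tell me which.

I'll book full runs and put initial rate, second-peak height and second-peak position side by side in the figure.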